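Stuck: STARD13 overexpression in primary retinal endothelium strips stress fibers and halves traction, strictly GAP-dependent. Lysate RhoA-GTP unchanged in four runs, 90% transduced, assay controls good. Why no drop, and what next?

Most likely STARD13 depletes a small RhoA pool that drives contraction, and the lysate average hides it. Its relative DLC1 can block endothelial Rho activation at the basal membrane without lowering total RhoA-GTP, even after thrombin, so stimulated lysates may mislead too.

To check whether STARD13 does the same, image the Rho sensor dTomato-2xrGBD by TIRF, which isolates that membrane. Compare wild type, GAP-dead and tag alone at matched expression, since the mutant can be dominant negative. After brief serum reduction, record every 10 seconds for 3 minutes before and 12 after 1 U/mL thrombin. Divide background-subtracted footprint intensity by its prestimulus mean. A flattened wild-type response at 2 minutes, with both controls rising and parallel lysates still activating, supports local inhibition.

Alternatively, the relevant substrate may be RhoB or RhoC, which a RhoA antibody misses, so reprobe rhotekin pull-downs for both and assay Cdc42 separately. Compensation is also possible after prolonged expression, so sample as fibers first disappear. If nothing differs, check phospho-MYPT1 and try rescue with low-level active RhoA, though rescue alone won't identify the substrate.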